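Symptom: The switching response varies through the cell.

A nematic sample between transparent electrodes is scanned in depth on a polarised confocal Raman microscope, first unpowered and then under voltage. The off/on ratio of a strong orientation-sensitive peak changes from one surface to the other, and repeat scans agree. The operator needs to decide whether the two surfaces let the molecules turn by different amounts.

The usual first move is to blame unequal anchoring. However, switching alters the refractive index and hence the focus, giving depth-dependent signal changes that can explain most of the trend.

Divide the sensitive intensity S by a polarisation-insensitive liquid crystal band N from the same spectrum, using 625 cm⁻¹ for 5CB. Confirm that N stays constant under polarisation rotation in an aligned, untwisted cell. Then compare R = (S_off/N_off)/(S_on/N_on) across depths, including the uncertainty in N. Only a remaining difference supports unequal reorientation. Without a reference, report the question as unresolved.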